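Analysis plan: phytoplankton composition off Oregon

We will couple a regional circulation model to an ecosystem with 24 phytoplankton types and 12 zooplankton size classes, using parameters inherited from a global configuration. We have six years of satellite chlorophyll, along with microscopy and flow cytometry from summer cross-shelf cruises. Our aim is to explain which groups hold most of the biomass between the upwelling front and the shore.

The customary first step is to give all grazers one low-prey refuge and tune to chlorophyll. That can fit well while tiny cells dominate inshore and diatoms rank last, probably because it overprotects the best nutrient competitors.

We will therefore first assign each grazer a feeding threshold, T = 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. Ingestion will depend only on total preference-weighted prey above T. Because this scaling lacks experimental confirmation, we will compare it and a shared-threshold control with the cruise estimates of group biomass.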